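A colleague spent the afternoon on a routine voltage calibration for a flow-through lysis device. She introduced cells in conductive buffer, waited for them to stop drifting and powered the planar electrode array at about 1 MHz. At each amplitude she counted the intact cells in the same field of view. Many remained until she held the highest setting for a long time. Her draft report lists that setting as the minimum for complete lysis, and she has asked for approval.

The value should be remeasured with the sample flowing. Without flow, negative dielectrophoresis holds cells over the electrode centres, away from the damaging edge fields. Her figure is probably too high, and the eventual rupture may have been thermal.

She should pump continuously, start high and inspect both channel ends after several transits. Complete lysis means that incoming cells vanish before the exit without collecting inside. She should then drop roughly 1 V per short run, cooling in between, until survivors pass. The report should give the lowest successful voltage for each flow speed.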